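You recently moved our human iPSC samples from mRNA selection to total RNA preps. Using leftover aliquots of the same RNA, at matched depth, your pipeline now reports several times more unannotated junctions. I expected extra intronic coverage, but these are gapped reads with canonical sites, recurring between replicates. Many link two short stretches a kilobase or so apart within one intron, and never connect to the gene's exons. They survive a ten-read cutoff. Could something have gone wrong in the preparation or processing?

The prep is probably fine. My best bet is that our alignment is creating false junctions in intronic repeats. Total RNA contains much more pre-mRNA, rich in Alu and L1 sequence, and such errors recur, so replication and a ten-read cutoff won't remove them. I'd check these in order:

1. An unspliced read with a few mismatches can score better split between nearby repeat copies, often at canonical sites. Unique mapping and longer anchors won't reliably prevent this. I'd run EASTR, which flags junctions by flank similarity and genomic copy number, on both preps and our guide annotation. Then I'd remove the flagged alignments before assembly or counting, and exclude those junctions from any second pass. Repeat overlap alone would also discard real splicing.
2. Reverse transcriptase may skip hairpins formed by inverted Alus. Inverted repeats within the gap and short direct repeats at its edges would suggest this, and the product should diminish with a thermostable enzyme at higher temperature.
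3. Some may be real splicing within nascent RNA or independent intronic transcripts, including HERVH transcripts in iPSCs. Long, unique anchors and strong splice site scores would support that.

The quickest test is to compare the flagged fraction between preps, recount distinct junctions to see how much excess remains, then inspect twenty by hand. Flags mark probable artifacts, so check that they're mostly unannotated and score poorly in SpliceAI. Survivors remain unproven, and any important ones can go to RT-PCR and sequencing, with genomic DNA and no-RT controls.

Meanwhile, I'd restrict isoform analysis to screened junctions connected to known exons and avoid comparing novel junction counts across prep types as biology.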